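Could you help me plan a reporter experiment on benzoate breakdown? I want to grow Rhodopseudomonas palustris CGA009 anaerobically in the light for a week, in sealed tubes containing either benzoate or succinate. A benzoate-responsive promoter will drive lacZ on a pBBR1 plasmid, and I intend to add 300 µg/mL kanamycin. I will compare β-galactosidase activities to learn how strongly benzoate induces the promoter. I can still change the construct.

I would build it with a gentamicin marker, start at 300 µg/mL gentamicin sulfate, and test maintenance first.

In aerobic CGA009, kanamycin permits growth with less than one pBBR1-lacZ copy per chromosome, while gentamicin gives several to tens. That advantage has not been established for phototrophic growth, which gives you no reason to trust kanamycin there. Unequal plasmid dosage between your media could pass for induction.

1. Grow three independent transformants in each medium, sealed and illuminated, for the whole week.
2. Include wild type and gentamicin-marked pBBR1-mRFP. The latter is a qPCR control and cannot stand in for your reporter.
3. Extract total DNA and use qPCR to calculate marker copies divided by chromosomal dxs copies. Assay enzyme activity in the same samples.
4. If any ratio is below one, maintenance is poor, although the ratio does not say why. Try integrating the reporter into the native plasmid pRPA, then retest.

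When all clones carry several copies and give consistent activity within each medium, run the comparison and report copy numbers beside the induction ratio.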